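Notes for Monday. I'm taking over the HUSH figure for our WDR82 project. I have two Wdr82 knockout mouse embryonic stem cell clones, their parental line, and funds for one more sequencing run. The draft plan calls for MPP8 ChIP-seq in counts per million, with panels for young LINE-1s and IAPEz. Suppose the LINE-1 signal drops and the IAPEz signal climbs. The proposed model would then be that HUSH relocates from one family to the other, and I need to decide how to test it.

That pattern wouldn't demonstrate relocation. When these cells lose WDR82, MPP8 scaled to total reads does climb at HUSH-bound IAPEz, but TASOR falls there. TASOR defines HUSH and MPP8 is shared, so I'd be drawing an arrow toward elements that the complex is leaving. The LINE-1 half would be right, since both proteins decline at HUSH-bound copies. The sequencing run has to include TASOR in parental and knockout cells.

First, I'll tag endogenous TASOR in the parental line and both clones, which gets around its unreliable antibodies.

Second, I'll divide each chromatin batch between a tag pulldown and an MPP8 pulldown, saving input. Before making libraries, I'll run locus-specific qPCR at a few HUSH-bound IAPEz LTRs and compare percent input across genotypes. Less TASOR with equal or greater MPP8 will confirm the mismatch in my clones.

Third, I'll sequence both pulldowns and define targets by the presence of both proteins in parental cells. H3K9me3 would be a bad substitute, as it's missing from most TASOR peaks and covers many MPP8-only sites. Even a clean target list won't make MPP8 trustworthy, because these IAPEz copies belong on it.

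Fourth, I'll keep the LINE-1 and LTR panels apart so that opposite movements don't average away. Each will show TASOR as the occupancy measure, with MPP8 underneath.

Fifth, I'll overlay existing TRIM28 profiles to mark suspect MPP8 changes, without trying to calculate HUSH from the overlap. MPP8 could be binding with TRIM28 complexes at those sites. It could also just be staying on H3K9me3 while losses elsewhere inflate its counts per million. Unless I add a spike-in, the legend will say "relative increase."

If tagging runs late, the interim figure will show MPP8 and state that HUSH occupancy at LTRs and TRIM28-bound sites is unresolved. I'm taking the relocation arrow out of the draft and putting TASOR on the sequencing form.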